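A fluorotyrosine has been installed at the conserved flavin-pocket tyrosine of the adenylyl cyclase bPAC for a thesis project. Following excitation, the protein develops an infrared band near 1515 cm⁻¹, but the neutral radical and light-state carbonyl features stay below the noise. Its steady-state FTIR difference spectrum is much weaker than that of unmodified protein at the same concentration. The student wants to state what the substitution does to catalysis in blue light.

Begin by expressing each observation in terms of molecular populations.

1. A pulse exciting N molecules produces NΦ signaling molecules, where Φ is the quantum yield. An absent light-state band only puts an upper bound on Φ.

2. Continuous light excites each resting molecule at σI, the absorption cross-section times the photon flux. With lifetime τ, the lit fraction obeys df/dt = ΦσI(1 − f) − f/τ.

3. Setting the derivative to zero gives f = ΦσI/(ΦσI + 1/τ). Purely as arithmetic, a 1% yield, ten excitations per second and a five-second lifetime would leave a third of the molecules lit.

4. Such accumulation might be expected to appear in FTIR. But if a fraction p already has a lit-like backbone in darkness, the active total is p + (1 − p)f, while the difference signal scales only with (1 − p)f. Increasing p raises activity while weakening the spectrum. FTIR therefore cannot confirm inactivity.

5. Neither signal contains kcat or KM. If both constants fall in proportion, catalytic efficiency remains at the wild-type level.

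It follows that the student must measure turnover under continuous illumination. Link pyrophosphate production to NADH consumption at 340 nm, vary ATP, and fit v = kcat[E][S]/(KM + [S]). Give kcat, KM and their quotient for both proteins. Validate the readout with reactions that are illuminated and quenched before the coupling reagents go in.

Two further measurements address the terms above. An absolute dark rate exceeding wild type's suggests an appreciable p. A visible flavin red shift under sustained light, even of a few nanometers, suggests a nonzero f and can flag activity that the infrared missed. Run the assay even without one.

Experimental support is narrow, and the contributions of low yield and pre-activation have not been quantified. Until rates are available, the thesis should describe the spectra and leave catalysis open.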